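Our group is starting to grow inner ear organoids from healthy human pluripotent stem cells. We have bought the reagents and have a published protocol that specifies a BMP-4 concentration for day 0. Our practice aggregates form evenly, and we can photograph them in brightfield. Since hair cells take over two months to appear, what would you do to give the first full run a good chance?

A published concentration comes from someone finding what worked with their particular BMP-4 preparation. Yours may need a very different amount, reportedly by over tenfold, although that estimate is thinly supported. Copying their number, or testing only its neighbors, can therefore fail.

Let the aggregates set the dose. Include an untreated group and twofold steps from 0.625 to 20 ng/mL. Photograph about ten aggregates per group on day 3, before they grow too dense. Measure the outer epithelium's thickness in three places on each, then calculate aggregate and group means. Use the concentration that lands nearest 36 µm, treating 30 to 42 µm as a rough guide. A thicker layer calls for more BMP-4, and a thinner one calls for less.

Labs report mixed success, so check for CDH1, TFAP2A, SOX10, SOX2 and SIX1 in vesicles around day 21. The target assumes two-day-old aggregates of 3,500 cells entering E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. If your format differs, grow several doses to day 21 and adopt the best one's day 3 thickness.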